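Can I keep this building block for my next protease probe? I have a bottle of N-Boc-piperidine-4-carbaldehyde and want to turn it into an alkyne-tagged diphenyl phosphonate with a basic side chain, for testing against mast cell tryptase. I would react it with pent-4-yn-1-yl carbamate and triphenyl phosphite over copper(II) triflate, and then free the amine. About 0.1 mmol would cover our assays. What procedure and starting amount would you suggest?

The protected nitrogen in your aldehyde sits in a piperidine ring and carries no hydrogen, so it cannot close onto the carbonyl. Keep the building block.

The troublesome case is open-chain 5-aminopentanal, which cyclises with one Boc and condenses very poorly with two. That compound needs its nitrogen carried as an azide. Boc piperidines work acceptably as they are, giving roughly 30–50% of the diphenyl ester.

Stir approximately equimolar aldehyde, carbamate and phosphite with catalytic copper(II) triflate in dichloromethane for 16 hours at room temperature. Wash, dry and purify by chromatography. Remove the Boc with trifluoroacetic acid in dichloromethane, and evaporate to obtain the salt. Use NMR and mass spectrometry to make sure the alkyne and both phenyl esters have survived.

Only a few examples support that yield range, so begin with about 0.5 mmol of aldehyde and record both yields. If you need another batch, divide the amount wanted by the product of those fractional yields. Test the tryptase by progress curves and jump dilution before assuming that binding is irreversible.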